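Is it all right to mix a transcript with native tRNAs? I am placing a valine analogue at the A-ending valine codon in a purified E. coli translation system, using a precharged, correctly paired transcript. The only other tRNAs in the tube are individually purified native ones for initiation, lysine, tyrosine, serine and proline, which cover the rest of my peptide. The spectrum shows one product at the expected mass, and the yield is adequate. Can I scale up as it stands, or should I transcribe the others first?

You can scale up with the mixture you have.

Mixing the two kinds causes trouble when you divide synonymous codons among different amino acids and leave a native isoacceptor competing with a weaker transcript. The native tRNA already matches the first two codon positions and may win despite a mismatch at the third. Even hyperaccurate ribosomes let an anticodon C read a codon's final A. In that situation, you would start with transcripts for all the competing isoacceptors, together with those ribosomes.

Your tube contains just one tRNA for the valine box. The lysine, tyrosine, serine and proline codons all differ from valine codons at both of the first two positions, so their tRNAs are not realistic rivals. Transcribing them would remove no competition and might cost you yield. There is also no reason to change ribosomes or set up an isotope competition assay.

Keep the concentrations and incubation time the same, increase the volume, and confirm the mass of the larger batch as you normally would.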